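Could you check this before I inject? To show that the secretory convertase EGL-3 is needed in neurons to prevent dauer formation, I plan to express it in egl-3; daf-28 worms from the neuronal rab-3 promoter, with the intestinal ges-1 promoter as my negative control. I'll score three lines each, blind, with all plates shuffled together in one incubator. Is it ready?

Temperature is the usual worry with dauers, but shuffled plates in a shared incubator cover that.

My concern is that your control assumes a protein stays where it is made. Anything entering the secretory pathway may be released and meet its targets elsewhere. Gut-made EGL-3 might reach neuronal insulin precursors, so your negative control could rescue, and you would discard good lines as leaky.

In this dauer assay, intestinal EGL-3 can rescue at least as well as neuronal EGL-3, possibly through secretion. The evidence is thin, and other labs find strictly local rescue for other phenotypes, so check it in your strains.

Treat the intestine as an experimental group, and add muscle, which normally lacks the enzyme, to test action at a distance. Use each line's non-transgenic siblings as its negative control. Before writing "needed in neurons", remove egl-3 from neurons and intestine separately in the daf-28 background, and confirm with single-copy rescue.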